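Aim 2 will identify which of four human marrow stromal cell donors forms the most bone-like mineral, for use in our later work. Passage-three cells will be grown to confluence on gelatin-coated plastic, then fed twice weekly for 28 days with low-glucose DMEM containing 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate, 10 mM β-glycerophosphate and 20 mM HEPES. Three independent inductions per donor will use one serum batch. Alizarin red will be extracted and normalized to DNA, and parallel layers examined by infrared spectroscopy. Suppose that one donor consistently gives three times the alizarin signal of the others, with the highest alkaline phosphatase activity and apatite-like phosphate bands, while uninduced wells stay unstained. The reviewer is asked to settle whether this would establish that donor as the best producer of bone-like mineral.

Several possible objections are already answered by the design. Independent inductions with one serum batch make chance and serum variation poor explanations, and normalization to DNA largely accounts for cell number. Alizarin red reports calcium deposits without identifying them, but the infrared bands would support an apatite-like phase. Gelatin and HEPES might influence precipitation, yet they are common to all donors and would not alone explain the ranking.

The harder issue is whether that apatite would be bone-like. In bone, small crystals form within and along collagen fibrils. Alkaline phosphatase, however, can hydrolyse 10 mM β-glycerophosphate and raise free phosphate well above physiological levels. With the calcium in DMEM, apatite can then precipitate on cells, debris or matrix without any organized mineralization of collagen. Four weeks of culture with infrequent feeding gives ample opportunity, and any cell death would both supply nucleation sites and lower the DNA denominator.

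The high enzyme activity therefore cannot serve as independent confirmation. It fits a donor with better osteoblast differentiation, but it also fits one that simply releases phosphate fastest. Unstained uninduced wells do not separate these readings, since they presumably lack the phosphate source and the induced enzyme activity. Nor does bulk infrared spectroscopy, because precipitated apatite can give similar phosphate bands, and accompanying amide bands would show that protein is present without showing that the crystals lie within collagen. Both explanations thus predict every proposed observation, and they could favour different donors.

The result would establish that this donor deposits the most apatite-like mineral per unit DNA in this medium, but it would not establish the best producer of bone-like mineral. That judgement can be made with high confidence, although nonspecific precipitation remains a risk and the donor could still prove best. Selection should depend on transmission electron microscopy with electron diffraction of parallel layers from all four donors, comparing how much of the mineral is aligned within and along banded collagen fibrils.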